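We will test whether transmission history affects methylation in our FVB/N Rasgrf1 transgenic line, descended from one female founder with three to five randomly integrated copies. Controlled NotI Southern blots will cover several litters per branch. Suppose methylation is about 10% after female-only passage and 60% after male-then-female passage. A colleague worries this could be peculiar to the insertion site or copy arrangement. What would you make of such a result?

Think about what the transgene experiences along each route. In one branch it passes only through oocytes, where the Rasgrf1 control region normally stays unmethylated. In the other it passes through a male germline, where it can acquire methylation, and then enters a daughter whose primordial germ cells should erase that mark. Both sets of measured animals receive it from their mothers, so complete resetting should make them alike. A difference of 10% against 60% suggests that something from the male passage survives, either methylation itself or a state that restores it after fertilisation.

Your colleague is right that neighbouring chromatin or a tandem array could help such a mark persist. But the transgene has the same neighbours and the same FVB/N background along both routes, so a fixed insertion site cannot by itself produce the difference. It could make the locus sensitive to its history, which would still be a positive answer to your question. That dependence is quite plausible for a multicopy transgene, and limits how far you can generalise.

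The comparison itself would be confounded if the branches inherited different structures, through segregating insertions or loss of copies. However, a few copies usually integrate together and are transmitted stably, and a structural change would have to track the breeding route across your litters. That is unlikely, and band patterns and copy intensity on the Southerns can help confirm it. With digestion controlled and comparable tissues sampled, a fifty-point gap is also well beyond ordinary blot error.

I would conclude that transmission history affects methylation at the assayed NotI site in this line, consistent with incomplete resetting of a paternal mark through the female germline. You don't need more founders for that claim. You would need independent lines or a targeted single copy to attribute the behaviour to the construct generally, and separate evidence to extend it to endogenous Rasgrf1.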